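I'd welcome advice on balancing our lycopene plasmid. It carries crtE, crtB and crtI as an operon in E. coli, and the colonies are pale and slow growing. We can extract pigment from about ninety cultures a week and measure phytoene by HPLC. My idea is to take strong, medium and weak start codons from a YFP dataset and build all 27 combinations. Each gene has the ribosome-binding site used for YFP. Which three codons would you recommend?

I would leave the codons open and screen for pigment. A medium codon on YFP might be strong on crtE and nearly off on crtI, even with matching ribosome-binding sites. Your 27 builds could miss the useful levels entirely.

1. Read the beginning of each gene for in-frame starts that might mask a substitution.
2. Amplify each with a fully degenerate start codon, combine all three by Golden Gate assembly, and check by pooled sequencing that the four bases are evenly represented.
3. Plate thousands of colonies and pick by redness, expecting that many may be white. You need not cover all 262,144 combinations. If one in a thousand is good, 3,000 colonies give 1 − 0.999^3000, or about a 95% chance of including one.
4. Spend your ninety extractions on the reddest clones and parent controls, measuring lycopene, phytoene and biomass. Excess phytoene points to limiting CrtI.
5. Sequence the best, keeping any that lack conventional starts, and rebuild them.

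Experience with whole pathways is slim, so accept a gain only when the rebuilt plasmid repeats it. Measure the enzymes before attributing it to lower expression.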